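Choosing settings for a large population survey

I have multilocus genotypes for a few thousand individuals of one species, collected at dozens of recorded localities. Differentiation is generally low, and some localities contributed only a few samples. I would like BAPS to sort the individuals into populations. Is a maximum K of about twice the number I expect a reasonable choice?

Best answer: Thousands of individuals combined with low differentiation is the detail that matters. The maximum also limits how fine the starting partition is, so a modest value can hide small populations in every replicate. First cluster whole localities and note the best log marginal likelihood. That solution is also available to an individual-level search using the same data and model, so any lower score signals a failed search. Increase the maximum into the hundreds, or initialize from the locality solution if possible, until you equal or exceed that score and gains cease.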